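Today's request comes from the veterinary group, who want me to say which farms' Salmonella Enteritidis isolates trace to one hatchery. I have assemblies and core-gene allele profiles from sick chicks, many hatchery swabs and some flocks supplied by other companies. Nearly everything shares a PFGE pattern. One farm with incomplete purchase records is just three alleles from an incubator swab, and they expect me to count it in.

Within a widespread lineage, an outsider can be fewer alleles from outbreak members than they are from each other. A cutoff or UPGMA could thus wrongly include this farm. I'll use assembly-based calls to build a neighbor-joining tree, which tolerates unequal rates, and root it on an outgroup. Does the farm fall inside the clade of hatchery swabs and linked flocks? Even at three alleles, I'll confirm with whole-genome SNPs and chase the delivery records. The evidence is slim and comes from Listeria, so I'll check that independently supplied flocks fall outside.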